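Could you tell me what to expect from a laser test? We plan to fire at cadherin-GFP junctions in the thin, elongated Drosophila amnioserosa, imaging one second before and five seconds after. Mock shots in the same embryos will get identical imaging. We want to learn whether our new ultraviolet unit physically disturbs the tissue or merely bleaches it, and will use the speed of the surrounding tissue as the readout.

Drift is the obvious worry, but your mock shots will measure it.

You are also aiming at a labelled structure with unlabelled ones close underneath, so a response could come from damage to either. That misleads when the conclusion depends on which was struck. In the amnioserosa, nuclei often lie beneath junctions, and hitting one is associated with outward movement that can be mistaken for tension.

You may well hit some nuclei. However, movement in either direction shows a physical disturbance, which is all you are asking about. If the unit works, expect mostly inward movement and perhaps an occasional opening. Bleaching alone should leave a dark patch in nearly still tissue.

Go ahead with cadherin-GFP alone. Measure displacement outside the dark patch by particle image velocimetry, and compare speeds with the mock shots, counting both directions.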